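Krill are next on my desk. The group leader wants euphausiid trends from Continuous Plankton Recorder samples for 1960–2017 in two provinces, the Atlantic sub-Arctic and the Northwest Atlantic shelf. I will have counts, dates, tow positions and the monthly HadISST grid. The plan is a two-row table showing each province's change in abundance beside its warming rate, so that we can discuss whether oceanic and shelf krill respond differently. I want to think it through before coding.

A quick table would pair the sub-Arctic krill with a warming rate that doesn't describe their samples. In that province, the sampled temperature trend departs from the regional one, and it can be flat or negative while the province warms. The gap can be as big as the entire signal, about 0.01–0.02°C a year, or bigger. On the shelf, sampled locations warm at about the provincial rate. I could therefore mistake a difference in sampled warming for a difference in krill biology.

I need two temperature datasets for each province, both from the 1° HadISST grid. One will contain the cell-months that match the samples, and the other will contain all cell-months. I won't add any province that is largely under ice or runs far outside the survey.

All four datasets get the same model:

temperature = month effect + a × (latitude − mean latitude) + b × (year − 1960) + Normal error

Within each province, I'll compare the two values of b and their 95% intervals. That is where my attention belongs. A fixed offset between the datasets doesn't affect the trend, and I mustn't be reassured by similar seasonal curves or latitude gradients, since the year slopes can differ regardless.

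It is tempting to think latitude and month take care of the sampling, but the regression only adjusts for what I put in it. Perhaps routes moved into colder longitudes, or perhaps warm and cool decades were covered unevenly. The comparison detects a mismatch either way, without explaining it or repairing the krill trend, which isn't necessarily biased in the first place.

So the table gains a column for warming at sampled locations. I expect agreement on the shelf, where I'll discuss krill against the regional rate. I expect disagreement in the sub-Arctic, so I'll label that row "trend in samples" and leave out any claim that the two provinces' krill respond differently to warming.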